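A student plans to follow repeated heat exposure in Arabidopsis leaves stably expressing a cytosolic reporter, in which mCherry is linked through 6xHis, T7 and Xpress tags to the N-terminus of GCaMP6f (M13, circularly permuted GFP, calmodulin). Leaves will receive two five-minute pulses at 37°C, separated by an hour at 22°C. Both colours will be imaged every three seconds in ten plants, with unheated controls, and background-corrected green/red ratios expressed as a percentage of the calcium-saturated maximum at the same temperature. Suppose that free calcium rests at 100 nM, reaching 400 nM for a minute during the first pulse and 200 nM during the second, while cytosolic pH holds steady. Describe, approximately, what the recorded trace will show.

The trace depends mainly on where these concentrations fall on GCaMP6f's binding curve. Taking a half-saturation of roughly 375 nM and a Hill coefficient near 2.3, the fractional responses at 100, 200 and 400 nM are about 5%, 19% and 54%. Calcium-free fluorescence adds a few points. The sensor responds in well under a second, so three-second sampling will easily resolve a minute-long event.

One concern is that mCherry, sitting on the M13 side, could hinder calmodulin binding and shift that curve. However, the tags provide a flexible spacer of a few dozen residues, and GCaMP generally tolerates N-terminal fusions. Affinity would have to change severalfold to bury the smaller response or push both towards saturation. A modest shift is much more likely, and would alter the percentages without changing the pattern.

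Temperature also affects both fluorophores' brightness, but normalising to the saturated ratio at the same temperature largely cancels this. It doesn't cancel a change in affinity. If warming lowered half-saturation to, say, 280 nM, the three responses would become roughly 9%, 32% and 69%. That could produce a small shoulder during heating and matters for converting ratios to concentrations, but both transients would remain distinct.

You should therefore see a baseline of roughly 5–10% of maximum, rising to around 55–60% for a minute during the first pulse. It will return to baseline as calcium falls and stay there through the hour at 22°C, then reach around 20–25% during the second pulse. Both peaks could be somewhat higher if warming tightens binding. The second excursion above baseline will be about a third of the first, correctly reflecting the weaker calcium response, while unheated controls stay essentially flat.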